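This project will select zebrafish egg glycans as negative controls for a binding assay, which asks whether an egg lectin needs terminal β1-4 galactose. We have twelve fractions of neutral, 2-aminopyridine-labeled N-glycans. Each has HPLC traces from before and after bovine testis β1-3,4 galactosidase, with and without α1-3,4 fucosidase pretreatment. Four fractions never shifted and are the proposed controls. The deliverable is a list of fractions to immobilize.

No fraction will qualify as a negative control merely because it stayed put. Zebrafish antennae can carry a second galactose, linked β1-4 to the Lewis x galactose. This cap resists the bovine enzyme and shields the fucose from fucosidase. If the lectin bound such a control, we could wrongly conclude that galactose is dispensable.

Selection will proceed as follows.

1. We will determine every candidate peak's composition by LC-MS and flag hexoses beyond three core mannoses and one galactose per antenna.
2. We will fragment resistant peaks. A Hex2HexNAc1dHex1 antenna fragment favors a cap over extra mannose, although it leaves the linkage open.
3. We will assign linkage with a β1-4-specific galactosidase first shown to cleave a known Galβ1-4Gal glycan, alongside inactive-enzyme controls. Failing that, we will use authentic standards or methylation analysis and NMR.

A fraction will be immobilized as a negative control only if terminal β1-4 galactose is excluded for all its peaks. Fractions with demonstrated galactose become positives, and the rest will be withheld as "resistant, unresolved."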